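A worm geneticist would naturally assume that a neuronal promoter confines gene silencing to neurons. The rab-3 promoter, however, can become active in the intestine as adults age, so a lifespan change attributed to the nervous system might originate in the gut.

Likewise, a zebrafish pacemaker reporter also marks cells covering the heart. In one double mutant these accumulate, giving a broad glow where pacemaker tissue is absent. Both tools lose their apparent exclusivity when the animal's state changes.

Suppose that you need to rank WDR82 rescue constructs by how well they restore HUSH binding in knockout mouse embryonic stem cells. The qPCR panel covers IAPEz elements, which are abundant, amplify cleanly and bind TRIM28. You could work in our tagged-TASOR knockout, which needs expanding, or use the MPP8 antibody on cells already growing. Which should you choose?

The ranking rests on one label keeping its meaning across altered states, yet a second source can grow as the intended one shrinks. MPP8 at TRIM28 complexes is our equivalent of gut expression. It binds independently of HUSH, and total MPP8 at IAPEz rises when WDR82 and HUSH are lost. A dead construct could therefore rank first. Choose the tagged line, because TASOR defines HUSH.

1. Measure TASOR in control, knockout and every rescued sample.
2. Measure MPP8 from the same chromatin.
3. Add HUSH targets lacking TRIM28, and analyse them separately.
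4. Rank constructs by recovery of TASOR towards control levels.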